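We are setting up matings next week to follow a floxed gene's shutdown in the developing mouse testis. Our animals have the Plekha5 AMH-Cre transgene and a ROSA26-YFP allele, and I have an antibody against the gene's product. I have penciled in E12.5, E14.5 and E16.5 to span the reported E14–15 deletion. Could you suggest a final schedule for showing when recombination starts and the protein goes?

Move your series to E11.5, E12.5, E13.5 and E14.5, and sex the youngest embryos by PCR. Reported dates show only that recombination has already happened. This driver can mark almost every Sertoli cell by E12.5, with protein loss following about a day later, so your schedule could miss the start. Score YFP and protein separately in each embryo, and give each change as an interval. If your first stage is fully labeled, report "by that stage." Findings are mixed across labs, so check your own animals, including whether E11.5 is negative.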